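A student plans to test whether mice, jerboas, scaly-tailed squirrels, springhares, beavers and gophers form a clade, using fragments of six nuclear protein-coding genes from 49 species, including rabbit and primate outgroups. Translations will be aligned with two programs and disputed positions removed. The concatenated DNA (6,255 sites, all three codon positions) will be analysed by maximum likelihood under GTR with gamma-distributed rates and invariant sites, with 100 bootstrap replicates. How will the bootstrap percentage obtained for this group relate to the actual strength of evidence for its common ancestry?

Let's put the signal on the board first. If this group's ancestral branch lasted a few million years, then at roughly one substitution per thousand sites per million years, our 6,255 sites collect around twenty changes along it. The bootstrap asks whether that signal reliably beats conflicting sites on resampling.

Could later changes swamp it? We have about 2,085 third positions and roughly 60 to 70 million years of divergence, giving perhaps 0.3 to 0.8 substitutions per third position between distant rodents. That means repeated hits, but well short of the saturation typical of mitochondrial DNA. With gamma rates and 49 species breaking up long branches, rate or composition bias is unlikely to manufacture this whole group.

Could the genes have different histories? Concatenation assumes they don't. Ancestral variation sorts over roughly a few hundred thousand generations, so it matters chiefly if our branch lasted under about a million years. Such a branch would collect few changes and usually give weak support anyway.

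So we can treat the percentage as a reasonable guide to the evidence, although it measures repeatability under resampling and is not the probability that the clade is real. With an adequate model, it tends to be somewhat conservative for well-supported true groups. We would read 95 or above as strong, 70 to 90 as moderate, and around 50 as unresolved, allowing a sampling error of about two points at 95 and five at 70. Checking that no single gene supplies all the support would strengthen that reading.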